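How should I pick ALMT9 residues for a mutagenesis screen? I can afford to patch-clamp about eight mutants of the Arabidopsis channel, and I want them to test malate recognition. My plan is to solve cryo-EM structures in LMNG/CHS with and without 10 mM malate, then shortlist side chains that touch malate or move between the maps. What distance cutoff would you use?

Maps like these are averages of protein along with everything that binds it during purification, additives included. In ALMT9, cholesteryl hemisuccinate (CHS) lodges in the fenestrations, the side openings of the pore. Its succinate groups take malate sites at the entry (R143, R200) and exit (W120, Y208, R226), even with 10 mM malate present. You get the same two lipid-plugged classes in either condition. Malate does show up elsewhere in the pore, so your shortlist could look convincing while missing those residues. Changing the cutoff won't repair that.

Here is how to get suitable maps.

1. Most importantly, keep CHS out of the whole purification. Solubilize in 2% dodecyl maltoside, then move into 0.005% LMNG.
2. Freeze one sample with 10 mM malate in the final buffer and one with none.
3. Run symmetry expansion and several rounds of classification without alignment, treating both datasets alike.
4. Choose classes by what fills the pore and fenestrations. The backbone may barely differ between them.
5. In malate, look for two unplugged classes, one narrow and one wide with three malates bound. Don't skimp on processing, since resolution and classification depth may contribute to recovering them. More than two thirds of particles will remain plugged, with no malate at the entry.
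6. Compare against the malate-free sample before describing any movement as a response to malate.

When you predict mutant phenotypes, avoid treating the wide class as a conducting channel. In simulations, the unplugged classes pass anions only under voltage, with further arginine movements.

A cutoff of about 4 Å is then a reasonable way to list contacts. Apply it to the malates in the wide, CHS-free class, and spend your eight mutants on the contacting side chains with the clearest density.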